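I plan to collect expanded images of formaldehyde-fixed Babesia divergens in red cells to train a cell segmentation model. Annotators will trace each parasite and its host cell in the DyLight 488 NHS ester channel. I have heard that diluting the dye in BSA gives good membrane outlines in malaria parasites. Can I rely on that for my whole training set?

**Best answer:** What an NHS ester shows in an expanded cell can depend on its diluent. In formaldehyde-fixed asexual Plasmodium falciparum, your dye in plain PBS highlights protein-dense structures such as rhoptries, which are poor guides for tracing a cell's edge. In 3% BSA/PBS it outlines the red cell, parasite and nuclear membranes.

That is dependable in those schizonts, but Babesia may or may not respond alike. Since your model will learn any tracing errors, check before annotating anything.

Cut two pieces from one expanded, blocked gel. Stain both with 10 µg/mL dye for 2.5 hours at room temperature in the dark, one in PBS and one in 3% BSA/PBS. The BSA must be in the dye solution itself, as blocking alone does not produce the outlines. Image with matched settings and compare the cell and nuclear rims.

If the rims are clearer with BSA, use it for the whole set, and otherwise keep PBS. Record the diluent with every image, and use the same one for the images the model will later segment.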